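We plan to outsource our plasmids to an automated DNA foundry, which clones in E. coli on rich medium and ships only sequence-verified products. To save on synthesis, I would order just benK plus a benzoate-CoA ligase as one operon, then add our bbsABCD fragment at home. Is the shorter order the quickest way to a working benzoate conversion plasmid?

Those two genes clone individually but give no correct clones together in E. coli on rich medium, even when no benzoate is supplied. With benzoyl-CoA-consuming genes included, the plasmid can be made. A foundry still has to grow your construct, so the shorter order could be the one that stalls.

This is known from one cloning system, and their vector may behave differently. Parallel builds with matching vector, cells and uninduced medium would show which gives more correct clones per clone screened. Order the operon with bbsABCD already in it, and test uptake and activation on delivery.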